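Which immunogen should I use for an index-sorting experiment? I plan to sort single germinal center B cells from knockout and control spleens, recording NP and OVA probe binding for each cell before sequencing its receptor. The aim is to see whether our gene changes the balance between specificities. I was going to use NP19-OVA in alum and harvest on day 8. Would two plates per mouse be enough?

Change the antigen before counting plates. After NP19-OVA, fewer than about 2% of germinal center B cells bind OVA, so two 96-well plates would catch a few at best. Extra plates would improve precision, but a knockout that amplifies the winner would still have almost no room to show it.

Immunize separate groups of each genotype with NP9-OVA, which leaves a good OVA minority behind an NP lead, and NP3-OVA, which favors OVA. Use 100 µg intraperitoneally, mixed 1:1 with alum. Record plenty of events on the sorter, and calculate each mouse's NP-to-OVA ratio from the full germinal center gate. Knockout shifts toward NP with NP9 and toward OVA with NP3 support increased dominance. If both shifts favor one specificity, count naive precursors.

This change exposes the phenotype of germline Nr4a1 knockouts, and I would expect it to help with a similarly acting gene. I would drop my objection to your lot if a few wild-type mice showed ample populations of both binders. Otherwise, book the sorter for NP3 and NP9 cohorts.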